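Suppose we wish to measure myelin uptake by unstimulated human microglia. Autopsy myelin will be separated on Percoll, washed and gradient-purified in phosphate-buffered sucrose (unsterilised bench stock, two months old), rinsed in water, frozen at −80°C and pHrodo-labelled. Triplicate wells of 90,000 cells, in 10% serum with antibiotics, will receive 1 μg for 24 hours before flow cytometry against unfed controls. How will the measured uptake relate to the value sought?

The result cannot safely be taken as uptake by unstimulated microglia, because the myelin may deliver a bacterial stimulus with it.

The weak point is the sucrose. An unsterilised, phosphate-buffered sugar solution left on the bench for two months is likely to support microbial growth, even if it looks clear. Endotoxin associates with lipid-rich membranes, and bacteria can pellet with myelin, so water rinses will not reliably remove either. Neither freezing nor antibiotics inactivate endotoxin.

Could just 1 μg of myelin carry enough to matter? As a rough estimate, 30 mL of stock holding a million Gram-negative bacteria per mL contains a few hundred nanograms of endotoxin. If a tenth to all of that stayed with 10 mg of myelin, a 200 μL well would receive about 15 to 150 pg/mL. That reaches the range in which human myeloid cells respond, particularly with serum supplying LPS-binding protein, and 24 hours is ample time for phagocytosis to change. The size and direction of any shift cannot be predicted, since activation can raise or lower myelin uptake.

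Unfed controls only set the fluorescence background and never receive the contaminant, while triplicates all share it.

Prepare the myelin with fresh, sterile, endotoxin-free solutions, and test the finished material for endotoxin with a spike-recovery control. Any batch already made with the old stock needs that test before its uptake is called a baseline.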